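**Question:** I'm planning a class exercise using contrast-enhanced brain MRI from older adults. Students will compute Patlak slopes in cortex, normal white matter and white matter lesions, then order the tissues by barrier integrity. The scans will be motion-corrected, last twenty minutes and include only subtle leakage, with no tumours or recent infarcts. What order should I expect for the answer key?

**Best answer:** People usually worry that contrast returning to the blood will break Patlak's assumptions, but your restriction to slow leakage largely takes care of that.

Look instead at the jump from uptake by a block of material to the condition of the surfaces inside it. Blocks packed with more exchange surface fill faster, even if those surfaces are equally sound.

Because the slope reflects permeability times vessel area, cortex may well exceed normal white matter, and students will wrongly call its barrier worse. Lesions are harder to predict, as leakier walls push the slope up while vessel loss pulls it down. Even their plasma volume (vp, the intercept) comes out higher in some labs and lower in others, so check your scans before writing the key.

I wouldn't mark any integrity ranking as correct from slopes alone. Have students tabulate slope and vp for every person and tissue, then report regional contrasts from repeated-measures models with and without vp. Where the two rise together, the gaps may shrink. Give full marks for explaining that a vanished lesion difference still allows leakier vessels, because fewer, wider vessels can hold plenty of plasma behind comparatively little wall.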